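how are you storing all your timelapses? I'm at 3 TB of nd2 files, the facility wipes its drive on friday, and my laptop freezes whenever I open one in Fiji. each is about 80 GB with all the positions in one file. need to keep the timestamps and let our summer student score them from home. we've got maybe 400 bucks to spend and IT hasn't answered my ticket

I'd buy two 6 TB external USB drives today, which should just about fit your budget, and put a full copy of the untouched nd2 files on each. That preserves the timestamps and other metadata. Allow six to ten hours per copy over USB 3, longer if the drive slows, so start tonight, plugged directly into the facility computer. Use NTFS for Windows or exFAT if you also need Macs to write to them. Copy with something that verifies checksums, such as TeraCopy, and keep the drives in different buildings. Ask the facility manager for a week's grace too, in case a copy fails.

Your laptop is probably freezing because Fiji is trying to load far more than fits in memory. Open files through Plugins, Bio-Formats, Bio-Formats Importer, tick "Use virtual stack" and select just one series, which is normally one position. It will then read frames as needed. If that still crawls, do the exporting on a facility workstation.

For the student, use a macro to export one TIFF per position, with only the channels they need. If the scoring allows it, project z, bin 2 by 2 and convert to 8-bit with the same fixed range throughout. Binning and 8-bit alone shrink 16-bit data eightfold. Export each position's actual frame times to a CSV as well (Bio-Formats calls them DeltaT), since converted files may keep only the nominal interval. Check one against the original before running the batch.

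Share those copies through your university's OneDrive, Box or Google Drive, in batches if the quota is tight, or lend the student a spare drive. Give the files coded names and keep the key, so the scoring is blind. Neither master drive should go home with them.

Longer term, have your PI ask research computing or the library directly, as they often offer lab storage separately from the IT helpdesk. For future runs, set NIS-Elements to save each position as its own file.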